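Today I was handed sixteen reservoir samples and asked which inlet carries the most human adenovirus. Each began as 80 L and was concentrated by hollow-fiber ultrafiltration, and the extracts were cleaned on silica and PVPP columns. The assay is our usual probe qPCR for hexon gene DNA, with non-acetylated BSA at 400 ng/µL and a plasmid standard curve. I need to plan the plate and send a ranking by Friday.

Concentrates like these make me think of humic carryover. With RNA viruses, BSA can fall short, and T4 gene 32 protein at 25 ng/µL may help, probably during reverse transcription. That benefit is inconsistent between labs and needs checking locally. But adenovirus is a DNA virus, and my assay has no reverse transcription, so I have no reason to add it. I will run the usual BSA mix, include the routine spike of target DNA in each extract and in water, and rank the inlets if the delays stay within about two cycles.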